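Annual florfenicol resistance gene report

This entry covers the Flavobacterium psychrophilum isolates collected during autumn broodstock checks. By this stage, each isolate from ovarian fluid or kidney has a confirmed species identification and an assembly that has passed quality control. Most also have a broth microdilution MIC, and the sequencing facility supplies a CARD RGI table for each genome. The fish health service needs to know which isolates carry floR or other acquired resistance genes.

1. **Run `rgi main` with `--include_loose`, replacing any default tables.** This is the essential step. A full-length floR can be about 99% identical to the reference yet miss the bitscore cutoff, so default output omits it. The `--include_nudge` option is no substitute, because it promotes hits from 95% identity upward without considering length.

2. **Apply one filter to all categories.** For protein homolog models, require at least 80% identity, 80–120% of reference length, and an alignment spanning most of the reference. Most Loose hits are remote relatives, and even Strict hits can have low identity.

3. **Rank the unfiltered hits by identity.** Our limits are unvalidated starting values, and a clear gap helps show whether they suit the batch. Inspect intermediate hits and those where `Best_Hit_Bitscore` narrowly misses `Pass_Bitscore`.

4. **Put every assembly through ResFinder and retain imperfect matches.** Its separate database and nucleotide search can recover genes that RGI passes over.

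5. **Record intact genes found by both tools as present.** Align disputed sequences directly to the reference, since either tool can err. Note nearby mobility genes and GC content unlike the genome's roughly 33%, because both support acquisition.

6. **Check the calls against MICs.** Unexplained resistance calls for a search of the annotation and accessory genes. List any candidates separately, as their function is unproven. Resistance can occur without floR, and floR without resistance. Analyse point mutations, such as those in gyrA, separately, because this filter does not assess them.

7. **Test a known carrier of the variant after updates, if one is available.** Cutoffs and defaults can change, and there is little evidence on how often genes are missed.

8. **Word negative results as "not detected".** Give versions and thresholds so that readers know what the search could have found.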